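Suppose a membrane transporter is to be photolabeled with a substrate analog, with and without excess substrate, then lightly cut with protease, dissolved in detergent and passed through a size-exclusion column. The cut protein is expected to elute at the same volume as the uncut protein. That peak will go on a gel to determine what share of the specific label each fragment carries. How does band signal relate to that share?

Shares calculated from the peak would understate any fragment that elutes elsewhere. A fragment with competable input signal L and peak retention r contributes rL. Peak shares, rL/Σ(rL), match true shares, L/ΣL, only if we assume equal retention.

Unchanged migration cannot justify that assumption. In sucrose gradients, nicked RyR1 calcium channel sediments normally while leaving most of one heavily labeled fragment behind. Your transporter might behave similarly.

Therefore, keep every fraction, compare proportional loads with reserved input, and identify and count the transporter's competable fragments wherever they elute.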